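Can a treatment stop working while still appearing to work? I have been reading about zebrafish larvae kept in the kinase inhibitor flavopiridol. Over several days, phosphorylation of the kinase's target returns despite fresh drug, possibly because the larvae make more kinase. Their heart defects remain, so they still look inhibited.

People repeating a laboratory social stress test weeks later show something similar. Their pulse rises again, but the test may no longer set off brooding, perhaps because its novelty has gone. In both cases, exposure erodes one response while another sign suggests that nothing has changed.

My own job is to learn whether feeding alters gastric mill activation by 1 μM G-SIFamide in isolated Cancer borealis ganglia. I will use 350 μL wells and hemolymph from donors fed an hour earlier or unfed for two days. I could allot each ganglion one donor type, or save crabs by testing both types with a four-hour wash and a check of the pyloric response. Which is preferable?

The economical version assumes that a used ganglion equals a fresh one. My second incubation would be the volunteers' return visit, the gastric mill rhythm their brooding, and the pyloric response their pulse. I would blame the second hemolymph for weakness left by the first application.

The reading only suggests this, but it is a known property of the circuit, with no established mechanism. One exposure in hemolymph depresses gastric mill activation for hours, while pyloric acceleration continues. So I will randomize each ganglion to one donor type, incubate for 15 minutes in hemolymph alone, and switch to the same hemolymph with peptide for 15 more. I will compare rhythmic fractions between ganglia, looking for inferior cardiac bursts of a second or longer without demanding that the lateral and dorsal gastric neurons alternate.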